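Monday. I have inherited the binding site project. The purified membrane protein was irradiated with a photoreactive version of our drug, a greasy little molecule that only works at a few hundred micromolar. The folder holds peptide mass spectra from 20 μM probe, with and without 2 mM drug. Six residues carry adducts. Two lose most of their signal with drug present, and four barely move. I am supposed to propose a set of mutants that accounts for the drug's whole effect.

My first impulse is to take the two and drop the four. But would this drug necessarily displace the probe? The fraction of labeling left should be (1 + P/Kp)/(1 + P/Kp + L/KL), with P and L the free probe and drug concentrations and Kp and KL their dissociation constants. If I suppose Kp is 2 μM and KL is 500 μM, I get 11/15. A real site would keep nearly three quarters of its label despite the 100-fold excess. Both molecules might also fit in one cavity. So the four are unresolved.

I'll start by listing all confident adducts and marking coverage gaps as untested. For each peptide I'll divide labeled area by labeled plus unlabeled area.

Then I need a titration at 3, 10, 30 and 100 μM probe. I'm looking for early labeling that levels off. Height depends on local chemistry, so I'll compare shapes. I'll repeat competition in replicate at low probe, and retry stubborn sites at the lowest level I can measure.

Protected sites that label at low concentration go first. Reproducible unprotected ones that label there go second, and advance if a structure, simulation or functional result supports a pocket. Straight lines and adducts seen only at high concentration go last. If deleting a domain preserves the drug response, I'll demote its sites, protected or not.

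Before ordering primers, I'll dock both compounds in the drug-stabilized conformation, allowing roughly 5–11 Å between adduct and pocket. I'll mutate the lining and measure baseline function alongside drug response. Any leftover response sends me back to the second group.

The evidence for missed sites is thin, and some of my four may well be nonspecific. I'll check that my ranking retains any independently known site. Protection alone would do for a couple of confident hits, but I was asked for the whole effect.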